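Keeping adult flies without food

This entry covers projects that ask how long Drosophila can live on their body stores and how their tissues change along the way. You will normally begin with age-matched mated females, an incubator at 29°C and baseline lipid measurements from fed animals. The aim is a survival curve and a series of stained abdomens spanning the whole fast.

1. Choose the holidic diet's mineral base. Ordinary PBS agar can bring death forward by days, making reserves seem shorter-lived than they are.
2. Sterilise 20 g agar in 850 mL purified water and let it reach 60°C. Buffer it with 100 mL of sterile solution containing 3 g KH₂PO₄, 1 g NaHCO₃ and 3 mL glacial acetic acid.
3. Add minerals from individual stocks to limit precipitation: 250 mg MgSO₄, 250 mg CaCl₂·6H₂O, 25 mg ZnSO₄·7H₂O, 25 mg FeSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Bring to one litre.
4. House 15 females per vial at 65% humidity, replacing vials on alternate days to avoid drying. Record deaths twice daily. Some flies may last about ten days.
5. Collect abdomens through day seven or beyond, because oenocyte lipid falls late and small fat body droplets emerge after about day five.
6. Include PBS agar and water agar, since the benefit is not widely replicated. Also include pH-matched mineral agar without acetic acid, which contributes about 10 kcal/L.
7. Quantify triglyceride and glycogen in dying flies, because death alone does not prove exhaustion.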